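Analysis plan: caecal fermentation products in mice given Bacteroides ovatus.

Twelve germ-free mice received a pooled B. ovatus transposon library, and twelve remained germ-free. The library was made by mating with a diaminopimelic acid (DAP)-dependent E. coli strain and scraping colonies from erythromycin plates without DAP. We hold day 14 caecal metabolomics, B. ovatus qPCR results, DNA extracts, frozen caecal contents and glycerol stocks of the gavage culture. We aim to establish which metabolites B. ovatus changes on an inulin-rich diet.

Before assigning any difference to B. ovatus, we will test the inoculum and mice for the E. coli donor. Donors usually withstand the selecting antibiotic, leaving DAP starvation as the only barrier. Scraping collects survivors, and E. coli able to grow in a germ-free gut commonly reaches 10⁹ cells per gram. Neither our qPCR nor clean control mice would reveal it. How often this happens is unknown.

1. We will plate the gavage culture aerobically, which excludes B. ovatus, with and without DAP. Growth only with DAP suggests surviving donor, while growth without it suggests an escapee or another contaminant. No colonies from N plated library cells limits the culturable donor fraction to about 3/N with 95% confidence.

2. Whatever the plates show, we will run shotgun taxonomic profiling on the caecal extracts, alongside germ-free samples, extraction blanks and a donor-spiked control. We will confirm positives with donor-specific markers and culture, since DNA can come from dead cells.

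3. We will divide each species' read count by its genome size, rescale these values to sum to one, and multiply by total cells per gram from flow cytometry to obtain loads.

4. If only B. ovatus is detected, we will report monocolonisation with the detection limit. If donor is present, we will report a mixed exposure with both loads. Untestable mice will be called "animals given the library", with carryover stated as not excluded.

5. For a mixed exposure, we will plot acetate, formate, lactate, succinate, ethanol and ethanolamine against donor load, because E. coli makes or consumes them. A lack of correlation will not clear the donor, so we will retest key differences using pure wild-type B. ovatus.

6. Before reuse, a contaminated library will undergo an independent counterselection that B. ovatus tolerates, followed by fresh checks of purity and insertion diversity.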